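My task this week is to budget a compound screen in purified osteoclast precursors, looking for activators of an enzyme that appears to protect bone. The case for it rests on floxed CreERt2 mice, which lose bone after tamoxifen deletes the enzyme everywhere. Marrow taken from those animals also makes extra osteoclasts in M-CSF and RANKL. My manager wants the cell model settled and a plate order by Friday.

This screen only makes sense if the enzyme acts in the cells I put on the plates, and our cultures do not establish that. The marrow lived among mutant osteoblasts and stroma before we took it. Its whole advantage could have been acquired there, in which case I would be screening the wrong cell type.

I will budget a pilot first. I need macrophages from tamoxifen-free CreERt2 and Cre-negative littermates, each split into vehicle or 300 nM 4-hydroxytamoxifen for 72 hours. Once a blot confirms loss, I will add RANKL, including a submaximal dose, and measure osteoclast numbers and resorption. The deciding quantity is the treatment difference in Cre-positive cells less that in Cre-negative cells. An inhibitor would be no shortcut, since it might hit something else.

If that quantity approaches the original excess, I order plates. If it is confidently near zero, I will propose lineage-restricted crosses to find the right cells, allowing that culture can miss early progenitor roles. Friday's answer is that the order awaits the pilot.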